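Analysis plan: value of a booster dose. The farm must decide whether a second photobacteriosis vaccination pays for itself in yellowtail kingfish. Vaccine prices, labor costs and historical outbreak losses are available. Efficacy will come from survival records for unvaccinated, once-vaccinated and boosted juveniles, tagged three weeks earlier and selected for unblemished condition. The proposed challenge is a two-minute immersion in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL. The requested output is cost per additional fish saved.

Unblemished kingfish exposed for only two minutes are likely to show low, inconsistent mortality, even at this concentration, because the organism appears to cross intact skin poorly. A useful booster could then look worthless, and changing the dose is unlikely to correct that.

Subject to ethical approval, a blinded operator will therefore give every anesthetized fish one 1–2 mm tail cut immediately before immersion. This should yield dose-dependent mortality, although it has little supporting evidence and is unvalidated for measuring protection. A pilot at 10⁴–10⁷ CFU/mL in cut and intact unvaccinated fish must first confirm the trend and identify a concentration producing 60–80% mortality.

All groups will be equally represented in each tank, as transmission to uninjured fish is uncommon. Cut, sterile-bath controls in shared and separate water will distinguish spread from handling losses. Moribund fish will be euthanized and counted as deaths, with infection confirmed by kidney culture and PCR.

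Each schedule's efficacy will be 1 − vaccinated mortality/control mortality. Cost per additional fish saved will be booster cost per fish divided by the product of the efficacy gain and expected unvaccinated farm mortality. That estimate will be provisional, because the cut bypasses any protection in the skin.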